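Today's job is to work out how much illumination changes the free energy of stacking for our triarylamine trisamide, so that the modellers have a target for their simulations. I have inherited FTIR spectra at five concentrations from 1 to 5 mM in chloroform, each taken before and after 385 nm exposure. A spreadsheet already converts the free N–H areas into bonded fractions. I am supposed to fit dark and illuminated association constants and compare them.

Before fitting anything, I must relabel the illuminated fractions as upper bounds. A few percent of photogenerated radical cations can disturb several times as many molecules, apparently through mixed-valence association, draining the free N–H band. A fit could turn that into fictitious stabilisation, even with the radical percentage subtracted.

I'll look for oxidation bands near 3200 and 1566 cm⁻¹, which don't demonstrate stacking. That requires growth at 3290 and 1655 cm⁻¹ beyond dark controls, supported by scattering. I'll fit only the dark series, if equilibrated, and explain that these spectra cannot determine the illuminated free energy.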